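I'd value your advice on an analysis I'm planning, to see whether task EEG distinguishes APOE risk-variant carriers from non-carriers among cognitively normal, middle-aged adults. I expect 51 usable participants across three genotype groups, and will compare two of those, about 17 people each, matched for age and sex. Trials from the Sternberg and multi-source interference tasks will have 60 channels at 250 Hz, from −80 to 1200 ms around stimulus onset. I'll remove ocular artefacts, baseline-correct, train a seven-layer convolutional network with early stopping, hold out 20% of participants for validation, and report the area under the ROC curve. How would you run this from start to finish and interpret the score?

Let's walk from scalp to score, asking what else each step does. The cap and gel record brain activity, but they also stamp every trial with that person's electrode positions, impedances and anatomy. A network can memorise those, so holding out whole participants is right. Ocular correction removes some frontal brain signal, while our 80 ms baseline, only 20 samples, carries alpha phase and anticipatory activity into the epoch. With identical processing and genotypes mixed across recording dates, these should mostly add noise.

The split does more damage. We're comparing 34 people, so 20% is about seven, perhaps three carriers and four non-carriers. That gives twelve pairs to rank. With no signal at all, participant-level AUC has a standard deviation of about 0.24, and reaches 0.75 or more one time in five. Thousands of trials don't fix this, because genotype belongs to the person. That noise exceeds any subtle effect we'd expect in healthy middle age.

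Early stopping also has a second job. If it watches those same seven people, it selects the model that happens to suit them and inflates the score.

As planned, then, even 0.8 wouldn't establish discrimination. We'd fix the genotype contrast, preprocessing and architecture beforehand, then run repeated, stratified five-fold cross-validation by participant, keeping each person's two tasks together. Scaling, tuning and early stopping would use only the training participants, with an inner split. We'd average trial predictions into one score per held-out person, report the mean AUC, and compare it with regularised logistic regression on a few prespecified ERP and spectral features. Finally, we'd rerun the whole pipeline with genotypes permuted between people. Even then, chance variation is roughly 0.1 or more, so we'd probably need about 0.7 or above to beat the permutations. That would be preliminary evidence needing a new cohort, while a lower score would leave modest differences unresolved.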